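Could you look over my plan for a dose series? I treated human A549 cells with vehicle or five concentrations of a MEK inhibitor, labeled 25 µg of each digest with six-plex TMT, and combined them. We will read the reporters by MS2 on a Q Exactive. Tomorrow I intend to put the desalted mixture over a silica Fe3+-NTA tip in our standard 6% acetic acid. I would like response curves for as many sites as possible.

Change the loading solution first. Once tagged, phosphopeptides tend to slip through both Fe3+-NTA and TiO2 in buffers that suit untagged digests, whichever spectrometer follows. You could get convincing curves while missing many sites.

Dilute 250 µL of glacial acetic acid to 50 mL with water, giving 0.5% at roughly pH 3. Use this to condition the tip and dissolve your mixture.

Rehearse with expendable labeled digest, split between the two buffers, and compare phosphopeptide counts and shared precursor areas. Measure recovery by spiking TMT-labeled standards before enrichment in one aliquot and afterward in another.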